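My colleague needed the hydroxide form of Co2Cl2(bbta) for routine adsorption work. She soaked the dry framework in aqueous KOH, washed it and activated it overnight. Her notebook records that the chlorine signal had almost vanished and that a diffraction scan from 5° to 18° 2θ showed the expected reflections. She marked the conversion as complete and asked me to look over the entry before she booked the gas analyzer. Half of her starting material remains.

My review is that she has shown that chloride left and some framework survived, but she has not established bulk purity. KOH can turn out a substantial amount of Co(OH)2 beside Co2(OH)2(bbta). The likely cause is concentrated hydroxide taking cobalt away from the linker, which working under nitrogen would not stop. A powder containing a tenth nonporous material would adsorb about a tenth too little.

Her scan also ended too early. With Cu Kα radiation, Co(OH)2 shows up around 19°, 32.5° and 38°, so she should rescan past 40°.

The change that matters most is to convert the remaining half with a large excess of aqueous ammonia. At 1 M, it has over 200 times less free hydroxide than equally concentrated KOH, but its equilibrium keeps replacing what is spent.

She should record the pattern of the desolvated chloride, weigh it, and add 1 mL of 1 M ammonia for every milligram. After 24 hours at room temperature, she should filter and start again with fresh solution, for three rounds altogether. Next come three days in water with a change each day, continuing for as long as the liquid is basic. Filtration and a methanol rinse should leave a yellow-orange powder. That needs 12 hours under vacuum at 160 °C, followed by storage and handling under nitrogen.

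She should then measure chlorine again and give a fourth soak if it is appreciable. Purity needs both a wide scan and combustion analysis, because cobalt fluorescence or poor crystallinity can conceal a second phase. The calculated composition is 23.25% C, 1.30% H and 27.11% N, and a shortfall in carbon and nitrogen suggests inorganic matter or leftover water.

I would not discard her first batch untested. The case against KOH is modest, and outcomes elsewhere are mixed, so she should run these checks on both powders.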